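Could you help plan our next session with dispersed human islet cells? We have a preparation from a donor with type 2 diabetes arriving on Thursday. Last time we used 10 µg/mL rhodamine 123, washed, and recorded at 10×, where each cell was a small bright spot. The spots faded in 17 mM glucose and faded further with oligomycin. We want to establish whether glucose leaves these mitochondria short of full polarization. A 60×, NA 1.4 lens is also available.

Switch to the 60× lens so that you can take your answer from the nuclei. Most light in those spots came from mitochondria, and oligomycin can weaken their supposedly constant, quenched fluorescence without polarizing them. That effect is established in insulinoma lines and needs testing in primary cells. Diabetic cells can also respond for real, so leave your earlier oligomycin step uninterpreted.

1. Load as before, for 30 minutes at 37°C, and wash. Sample at about 0.2 µm per pixel through baseline, glucose, oligomycin, and 1 µM FCCP.
2. Remove diffuse light from a copy of the series by spatial high-pass filtering. Its maximum projection over time reveals everywhere mitochondria have been. Place nuclear regions clear of those tracks.
3. Extract their background-corrected intensities from the unfiltered series, relative to baseline. These stand in for cytosolic dye and must go up with FCCP.
4. Overlay nuclear, filtered mitochondrial, and whole-cell curves. Accept extra polarization only if oligomycin lowers the nuclear curve.

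Reserve some cells for confirmation with nonquenching TMRM and a plasma membrane potential indicator, because the nuclear readout is only semiquantitative.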